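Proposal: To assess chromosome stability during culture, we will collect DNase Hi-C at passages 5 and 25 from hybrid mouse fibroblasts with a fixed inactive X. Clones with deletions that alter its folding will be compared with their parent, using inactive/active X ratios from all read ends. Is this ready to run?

Review: The groups differ in conformation as well as, possibly, copy number. A metric that responds to two things can reward the wrong one, as when a brain-image filter wins an accuracy contest merely by blurring less.

Here, cis (within-chromosome) pairs overcount the inactive X, probably through folding. The evidence covers few lines, but the clones could appear to have gained chromosomes by passage 5, and the deletions would be blamed.

Please revise the analysis first. Parental normalization is unreliable because edited clones can be more inflated. At both passages, use only trans (between-chromosome) pairs, excluding those joining the X homologs. Assign ends individually and normalize to each library's balanced autosomes. Add FISH counts if rare gains matter, since sensitivity to them is untested.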